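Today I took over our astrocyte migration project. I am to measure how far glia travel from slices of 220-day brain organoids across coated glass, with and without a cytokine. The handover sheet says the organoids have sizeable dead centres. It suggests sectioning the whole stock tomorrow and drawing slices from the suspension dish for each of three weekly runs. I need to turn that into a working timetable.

Nothing can migrate onto glass unless the tissue sticks, and a stock of floating slices may lose that ability within days. I therefore need three cutting sessions. For each run, I will section only that day's organoids and plate after a 1–3 hour rest.

The others will wait whole, despite their necrosis. Dead centres tend to come away by themselves, leaving rims that can anchor and give outgrowth.

Since this timing has only descriptive support, I can check it by plating week-old leftovers beside the second run's fresh slices.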